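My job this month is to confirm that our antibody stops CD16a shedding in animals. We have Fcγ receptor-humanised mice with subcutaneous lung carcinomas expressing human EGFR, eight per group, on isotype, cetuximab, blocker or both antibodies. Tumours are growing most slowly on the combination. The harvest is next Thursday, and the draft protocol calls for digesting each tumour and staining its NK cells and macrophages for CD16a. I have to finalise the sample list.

I must collect blood and make its NK cells my primary readout. Tumour NK cells and macrophages can show lower CD16a even when the combination works, probably because synthesis and internalisation also set surface levels there. Using a non-competing CD16 clone, I will calculate the percentage of live CD45⁺CD3⁻NK1.1⁺ cells that are CD16a-positive in each mouse. Cetuximab alone must first lower this relative to isotype, and the combination should then exceed cetuximab alone. The evidence for this tissue difference is narrow, so I will compare both tissues in our mice.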